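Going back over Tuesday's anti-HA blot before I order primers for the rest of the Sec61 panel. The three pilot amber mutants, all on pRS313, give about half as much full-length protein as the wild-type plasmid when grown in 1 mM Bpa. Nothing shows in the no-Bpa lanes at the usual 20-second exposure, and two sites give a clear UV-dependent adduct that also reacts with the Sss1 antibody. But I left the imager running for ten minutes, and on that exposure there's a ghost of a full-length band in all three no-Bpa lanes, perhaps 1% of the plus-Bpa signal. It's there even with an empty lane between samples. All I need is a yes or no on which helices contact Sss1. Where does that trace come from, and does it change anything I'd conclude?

That trace is almost certainly background amber readthrough, and it doesn't change your conclusions. Native tRNAs occasionally read UAG, and the Bpa synthetase can charge a little natural amino acid when Bpa is absent. Around 1% is unremarkable, and that protein has no benzophenone, so it can't account for your adducts.

Your two UV-dependent, Sss1-reactive adducts are a yes for those sites, so order the primers. Be more careful with a no, since Bpa can miss a neighbour by facing the wrong way. Try three or four consecutive positions per helix to cover a full turn, and only score a blank if the full-length protein is there. Include one pilot positive, with and without UV, in every batch so that a weak irradiation can't pass for a negative.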